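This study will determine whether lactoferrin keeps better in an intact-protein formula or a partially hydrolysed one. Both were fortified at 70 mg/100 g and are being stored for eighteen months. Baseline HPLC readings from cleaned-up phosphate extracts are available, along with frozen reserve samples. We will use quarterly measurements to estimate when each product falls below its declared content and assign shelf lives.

Spike recovery will be established separately for both formulas before any decay curve is fitted. Externally calibrated readings conceal extraction and heparin-capture losses, which could falsely shorten a shelf life. Plain phosphate is often adequate, but laboratories obtain widely different recoveries from partially hydrolysed formula, and no explanation has been tested.

We will add 25, 70 and 100 mg/100 g, extract twice in warm 0.2 M phosphate at pH 8, and compute recovery as 100 × (spiked − unspiked) / added.

A value below 90% will trigger a change to fresh pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Contents are under 100 mg/100 g, so we will pool two or three extractions. Evidence that binding withstands the urea, that the additives work best jointly and that recovery drops towards pH 8 is limited to one laboratory. We will therefore revalidate, then remeasure baseline reserves.

Spikes will accompany every time point. Shelf lives will refer to heparin-binding lactoferrin, since recovery of denatured protein is not established.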